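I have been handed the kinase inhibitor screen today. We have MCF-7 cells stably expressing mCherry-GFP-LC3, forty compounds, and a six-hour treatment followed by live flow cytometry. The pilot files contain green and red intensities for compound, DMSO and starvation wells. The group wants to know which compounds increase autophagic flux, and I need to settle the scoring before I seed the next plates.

My instinct is to divide green by red. But mCherry gets degraded too, and by six hours it can drop nearly as far as GFP, so I could cancel a real response.

I need identically treated cells expressing mCherry-GFP without LC3 to remove nonspecific changes. For each line and channel, I will calculate F = treated/same-plate DMSO intensity, then R = F(LC3 line)/F(control line). I will report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry), with positive scores meaning activation.

Labs disagree about this early red loss, so I will check it in our own starvation time course.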